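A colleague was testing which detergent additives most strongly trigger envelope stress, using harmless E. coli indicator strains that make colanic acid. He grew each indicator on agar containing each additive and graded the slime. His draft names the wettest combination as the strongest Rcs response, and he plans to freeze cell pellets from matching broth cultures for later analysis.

The draft's ranking should be withdrawn for now. Wetness suggests capsule production, but it can be governed by how much polymer leaves the cells. A combination graded as weak could have much greater expression, with the capsule remaining bound.

The freezing plan also needs a check, because bound capsule can hinder sedimentation. He should centrifuge 1 ml at 3,300 × g for 10 minutes and divide the turbidity halfway down by that of the unspun culture. If much remains, the pellet alone is a biased sample, and he must recover the suspended cells too. Resistance that persists on dilution, while added wild-type cells settle normally, rules out thickened medium.

He should then compare *wza* and *rprA* by RT-qPCR in both exponential and stationary phases, normalizing to 16S rRNA and then the untreated parent. Those values should replace the grades.

Support for this concern comes from mutants and is slim, so additives may behave differently. Setting his transcript values beside his grades will show whether the two agree here.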